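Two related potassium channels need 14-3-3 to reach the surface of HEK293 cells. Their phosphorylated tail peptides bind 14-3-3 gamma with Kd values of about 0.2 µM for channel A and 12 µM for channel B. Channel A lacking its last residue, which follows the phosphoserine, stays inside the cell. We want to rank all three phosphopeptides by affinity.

Ranking by surface expression would put the mutant last, but consider how that readout arises. A kinase first modifies a fraction f of the tails. Excess 14-3-3 at concentration P then occupies P/(Kd + P) of those, giving overall occupancy f × P/(Kd + P).

Lower occupancy than channel B thus need not mean a higher Kd, because f may differ. The deletion can slow phosphorylation, and unphosphorylated tails also remain available for COPI retrieval. Retention therefore cannot place the mutant's Kd above 12 µM.

For synthetic phosphopeptides, f equals one, and only the lost contact matters. Allowing 3- to 25-fold for that gives 0.2 µM × (3 to 25), or 0.6 to 5 µM. The predicted order, tightest first, is A, shortened A, then B.

Few tails underpin this factor, so titrate all three peptides by one method. Separately, compare early kinase time points and estimate cellular f on phosphate-affinity gels. If the order holds, affinity alone cannot account for retention.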